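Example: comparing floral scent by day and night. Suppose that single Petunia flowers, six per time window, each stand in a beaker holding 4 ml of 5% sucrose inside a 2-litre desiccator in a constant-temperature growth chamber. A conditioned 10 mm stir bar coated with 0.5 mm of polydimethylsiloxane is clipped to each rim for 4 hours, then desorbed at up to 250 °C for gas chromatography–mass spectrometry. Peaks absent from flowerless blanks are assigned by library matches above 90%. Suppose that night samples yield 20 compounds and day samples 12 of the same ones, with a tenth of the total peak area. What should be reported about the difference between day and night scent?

The tempting reading is that the flowers release more scent at night and also add eight new compounds. The second claim depends on whether those eight could have been detected by day. A stir bar carries only about 24 µl of coating and samples passively, so minor volatiles may give small peaks. To be counted, each must also produce a spectrum clean enough for a library match above 90%, which takes more material than detection alone.

Suppose that the blend stayed identical and every component simply fell tenfold by day. Any compound less than ten times above its identification threshold at night would then drop off the list. Petunia scent is dominated by a few benzenoids and phenylpropanoids, with a tail of much smaller components, so losing eight of twenty this way is entirely plausible. The day list being a subset of the night list is just what this would produce. Only a compound well over tenfold above threshold at night, yet missing by day, would show a disproportionate change.

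Sampling could also distort the total, since polydimethylsiloxane takes up compounds unequally. However, the coating, vessel, duration and temperature are the same in both windows, so this is unlikely to manufacture a tenfold difference. It does mean that summed peak area is a relative index of emission.

The report should state that scent was much stronger at night, with about ten times the collected peak area, and that 20 compounds were tentatively identified at night against 12 by day. The other eight should be described as below the identification threshold by day, with no claim that they are night-specific or that the night blend is more complex. Testing for a change in composition requires searching the day runs for their characteristic ions at the known retention times, comparing proportions among the shared compounds, and checking whether a night sample run at a tenth of the load loses the same eight.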